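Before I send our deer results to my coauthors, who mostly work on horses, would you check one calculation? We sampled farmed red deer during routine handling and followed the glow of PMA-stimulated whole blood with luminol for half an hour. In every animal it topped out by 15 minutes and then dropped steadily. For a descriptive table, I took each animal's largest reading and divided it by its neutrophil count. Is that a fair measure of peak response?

It is fair for these animals. The largest reading misleads when measurement stops before the true peak. Your coauthors face that risk, since horse blood takes some 50–60 minutes to peak at 37.5 °C with roughly 0.9 µM PMA, and calls for runs of 90 minutes or longer. Your deer were all past their maximum halfway through, so there is no reason to repeat anything.

Keep the calculation as maximum light divided by the matching neutrophil count, and give the assay conditions and time to peak in the table.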